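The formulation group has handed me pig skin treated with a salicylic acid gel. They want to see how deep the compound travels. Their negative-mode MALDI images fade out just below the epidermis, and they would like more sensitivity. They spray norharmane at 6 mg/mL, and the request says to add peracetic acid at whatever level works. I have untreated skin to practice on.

Their matrix is 6 mg/mL, which may shift an already narrow optimum. At 10 mg/mL, peracetic acid helps near 5 mM, barely matters at 1 mM and does net harm by 10 mM. Keeping the molar ratio means additive in mM = 0.5 × matrix in mg/mL, or 3 mM here. That scaling is untested, so I should cover both candidates with 0, 2, 3, 4, 5 and 7 mM. My habitual 1, 10 and 100 mM would probably convince me that the additive was useless.

I'll dry equal drops of 1 mM salicylate on untreated sections, three per level, then spray and divide each mean at m/z 137.02 by the additive-free mean. Signal tends to follow crystal fineness and uniformity, so I'll view both epidermis and dermis under polarized light. The neighboring glass won't tell me how crystals form on skin.

I want an even, fine layer and an improvement larger than my scatter, favoring less oxidant in a tie. Then I'll check treated sections for smearing, which could masquerade as penetration.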